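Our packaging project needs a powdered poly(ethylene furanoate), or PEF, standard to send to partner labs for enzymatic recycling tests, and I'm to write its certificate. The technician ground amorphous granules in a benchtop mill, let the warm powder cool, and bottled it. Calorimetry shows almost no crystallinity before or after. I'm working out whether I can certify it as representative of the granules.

The powder came out warm. In PET, grinding can turn mobile amorphous material rigid and less digestible without crystallizing it, probably through frictional heat. I can't assume PEF does this, so I'll measure it.

I need first-heating heat-capacity step heights at the glass transition for powder and granules. Dividing each by the step for fully amorphous, melt-quenched PEF gives the mobile fraction. Subtracting that and crystallinity from one gives the rigid fraction. I'll sign only if both fractions, as well as crystallinity, agree within uncertainty.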